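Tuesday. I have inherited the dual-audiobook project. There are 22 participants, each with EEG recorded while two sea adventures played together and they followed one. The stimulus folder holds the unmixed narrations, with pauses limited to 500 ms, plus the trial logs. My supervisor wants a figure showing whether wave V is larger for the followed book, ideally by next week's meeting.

My first impulse is to deconvolve and read off two peaks. But half a second of silence is enough for big cortical offset and onset responses, and those change with attention. They would leak across zero lag as a slow shift, and I could end up calling a baseline difference a brainstem effect. I can't count on the high-pass to save me.

Before that, I need the logs to show that each passage was both followed and ignored, with order counterbalanced. If only the narrators were swapped, passage differences remain a confound that masking won't repair.

I'll run a causal first-order Butterworth, 30–2000 Hz, on the continuous data, cut epochs, and correct clock drift. Next comes the part that matters most. I'll mark silences over 490 ms in each narration, merge the two lists, and zero the EEG at all those times, including when one narrator carries on. Nothing gets spliced out, and both books get the same EEG. I should write down the share zeroed, because too much can shrink the responses.

My regressors will be auditory nerve model rates, summed over characteristic frequencies and resampled to match the EEG. With X as their spectrum and Y as the masked EEG's, I want `IFFT[Σ b·conj(X)·Y / mean(|X|²)]` per condition, pooling over trials. The weights b are inverse EEG variances rescaled to add to one. Then I move the result later by the model's latency.

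The evidence for this shift is slim, so I'll look for it myself in long negative lags, masked versus unmasked. I'll also average unmasked 1–20 Hz EEG at pause starts for each condition, checking around 100 ms and after resumption. If separation persists, I could extend the mask over the onset response, though that is untested.

Once baselines agree, I'll compare the 4–9 ms maxima. Any null needs a Bayes factor, plus a stronger attended negativity near 100 ms to show people were listening.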